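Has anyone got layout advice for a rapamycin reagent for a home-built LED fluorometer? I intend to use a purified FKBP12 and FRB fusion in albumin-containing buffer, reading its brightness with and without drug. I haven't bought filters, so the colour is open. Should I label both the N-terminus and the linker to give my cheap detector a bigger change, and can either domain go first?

People often borrow double labelling from antibody sensors, where it can help, but a second dye in this fusion's linker lowers the fold change with rapamycin. A different detector won't alter that property of the protein. Order matters too, as a single N-terminal dye responds more with FRB first than with FKBP12 first.

Make the protein with one N-terminal ATTO520, a short flexible spacer, FRB, an unlabelled linker and FKBP12. Design your electronics to resolve only about 1.5-fold brightening, and buy filters for ATTO520.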